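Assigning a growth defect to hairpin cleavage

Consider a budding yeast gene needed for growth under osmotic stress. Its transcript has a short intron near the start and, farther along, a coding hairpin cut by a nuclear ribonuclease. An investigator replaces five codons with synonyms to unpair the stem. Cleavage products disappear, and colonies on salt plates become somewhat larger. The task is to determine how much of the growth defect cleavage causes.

The intron matters here because it places a working splice donor upstream of the edit. Should the replacement codons form an acceptor, the spliceosome can route transcripts into decay. Rescue then understates the contribution of cleavage, even though cleavage has stopped.

Begin by reading the edited region for a pyrimidine followed by adenine and guanine, particularly after a plausible branch point and pyrimidine-rich tract. Choose codons that avoid this motif. Next, construct an independent allele lacking a few codons at the hairpin tip, and verify protein function and loss of cleavage.

The decisive comparison adds a donor mutation to the wild type and to both alleles. Added splicing is indicated when the substitution rescues less than the deletion, the substitution with a disabled donor matches the deletion, and the donor mutation alone has little effect. The deletion with a disabled donor controls for losing native splicing.

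Identify junctions by RT-PCR and sequencing, and base the estimate on an allele with no new ones. The supporting evidence, from a single gene, supplies no correction factor, so magnitudes require measured growth rates.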